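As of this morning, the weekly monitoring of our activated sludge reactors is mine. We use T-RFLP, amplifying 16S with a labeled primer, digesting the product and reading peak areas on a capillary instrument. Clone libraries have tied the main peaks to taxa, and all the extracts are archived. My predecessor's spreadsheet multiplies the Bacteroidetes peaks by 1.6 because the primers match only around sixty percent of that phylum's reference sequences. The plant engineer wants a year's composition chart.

That multiplier worries me, because it could be enlarging a peak that is already too big. Relative peak area behaves like read share: starting fraction times fold amplification, divided by the sum of those products over all taxa. Database coverage appears nowhere in that expression. Our sludge Bacteroidetes only have to outperform the average template to be overcounted.

Before drawing anything, I'll pull replicated extracts from across the year and quantify Bacteroidetes, the other big groups and all bacteria by qPCR, with standard curves and melt checks. Then I'll divide each uncorrected peak fraction by the group's fraction of total copies. Values consistently above one would mean the spreadsheet has been pushing the wrong way. Values below one would support a deficit, though I should look for an inflated competitor behind it.

I also want to know how that sixty percent was scored. I'll rerun it with weighted penalties and with a bare count of mismatches. The bare count might resemble our profiles more closely, but that is far from settled.

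Meanwhile, the multiplier comes out. If qPCR and the peaks disagree badly, a known mixture can help show which is off.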